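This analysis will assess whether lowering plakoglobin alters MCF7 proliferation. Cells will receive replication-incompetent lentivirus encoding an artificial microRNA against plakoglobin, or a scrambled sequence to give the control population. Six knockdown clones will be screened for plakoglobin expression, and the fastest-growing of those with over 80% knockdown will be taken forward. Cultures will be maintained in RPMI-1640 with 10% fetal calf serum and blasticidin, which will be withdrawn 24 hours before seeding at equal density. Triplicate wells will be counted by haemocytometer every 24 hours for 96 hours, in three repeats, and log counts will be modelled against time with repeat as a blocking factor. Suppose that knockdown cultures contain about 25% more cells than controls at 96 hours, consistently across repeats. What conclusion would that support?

The obvious reading is that lowering plakoglobin speeds MCF7 proliferation. A consistent 25% excess, from equal seeding and with a steeper slope of log counts, would show that the knockdown culture really does expand faster than the control.

The difficulty is whether that difference belongs to plakoglobin or to the clone. For it to belong to the clone, ordinary variation between clones would have to be large enough, and the design would have to favour a fast one. Both conditions apply. A 25% excess is about a third of one extra doubling. With a doubling time of roughly 30 to 40 hours, that requires a growth rate only about 10 to 13% higher, well within the likely spread among MCF7 subclones. Moreover, the knockdown clone will be chosen for being the fastest of up to six, then compared with a control population that had no equivalent selection. This could produce the expected result even if plakoglobin had no effect. The three repeats would reproduce the bias, since each measures the same clone. Off-target silencing is also possible with a single microRNA, but the selection alone is enough to undermine the inference.

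The plan should therefore change before counting begins. Clones should be chosen on knockdown alone, with every qualifying clone compared against several scrambled clones derived in the same way, and clone treated as the unit of replication. Alternatively, independently transduced knockdown and scrambled pools can be compared. A second targeting sequence, or reversal by microRNA-resistant plakoglobin, would then tie any difference to the intended gene.

As designed, the result would support only the conclusion that a clone picked for fast growth outgrows the control population. It would not establish that plakoglobin loss alters proliferation.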